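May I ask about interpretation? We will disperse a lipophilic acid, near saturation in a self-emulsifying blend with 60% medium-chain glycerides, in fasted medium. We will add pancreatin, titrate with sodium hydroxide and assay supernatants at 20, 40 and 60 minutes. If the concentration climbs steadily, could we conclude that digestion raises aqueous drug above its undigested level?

Your observations all begin well after the stimulus. When a system responds quickly, late readings mostly describe the aftermath. Stem-cell screens suffer from this: potent differentiation factors act within a day, but their cells are then outgrown, so late harvests understate them.

Your climb could likewise be the fading of an early effect, and you would credit digestion with a gain when it had caused a loss.

These blends can give their highest aqueous concentration before digestion, because fine droplets remain in the supernatant. The lowest can come minutes after enzyme, as drug enters dense oil and precipitate before partly returning. Add samples just before pancreatin and about 5 minutes afterwards, quench lipase immediately, and judge the later values against those two.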